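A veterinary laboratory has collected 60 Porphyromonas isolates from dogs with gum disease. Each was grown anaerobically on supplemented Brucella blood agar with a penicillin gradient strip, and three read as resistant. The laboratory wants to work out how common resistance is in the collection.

Every resistant isolate is either detected or missed. Strips can read penicillin inhibitory concentrations too low in fastidious anaerobes, so missed isolates sit among the apparently susceptible ones.

Let p be the confirmed strip-resistant fraction. Retest the remainder, or a random sample, by reference agar dilution with the same breakpoint. If a fraction q proves resistant, the missed share is (1 − p)q, giving total resistance of p + (1 − p)q.

Reporting 3/60 assumes q is zero, yet limited evidence suggests strips can miss half the resistance. Measure q before calling resistance uncommon.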